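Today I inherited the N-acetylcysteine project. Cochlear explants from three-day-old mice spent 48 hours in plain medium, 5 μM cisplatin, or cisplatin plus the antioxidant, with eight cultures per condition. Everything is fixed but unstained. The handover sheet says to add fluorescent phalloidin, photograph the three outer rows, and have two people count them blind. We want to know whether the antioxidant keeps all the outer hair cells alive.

Counts like these come from phalloidin binding actin in the stereocilia, so that each bright V on the surface gets recorded as one cell. After cisplatin, some of those Vs have no cell underneath. The drug can decapitate hair cells, and even the cuticular plate may stay behind. Both counters could agree perfectly and still overestimate survival. With gentamicin at this dose and duration I could accept bundles alone, but here I need to see a body for each one.

Here is my plan.

1. I will add a myosin VIIa antibody to the staining for all three conditions.
2. I will mark off 220 μm at 20% of the distance from each end and analyze the two regions separately.
3. I will image from the bundle tips down through the bodies and read single planes, because a projection could lend an orphaned bundle its neighbor's body.
4. I will record bundles with bodies, bundles without bodies, and bodies without bundles. Only the first are intact survivors. The last may be injured but alive, so I will report them separately.
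5. I will compute 100 × mean treated intact count / mean control intact count, scoring every group identically.
6. I will find d, the fraction of bundles with no body, for each condition. Intact survival should equal bundle-based survival × (1 − treated d) / (1 − control d).

I expect a modest bias, very roughly one cell in fifteen, but that figure is too loosely established to use as a correction. It is still enough to matter for our question. If the antioxidant group kept every bundle, yet 5% lacked bodies and none did in controls, apparent full protection would really be 95%.

My write-up will say "intact at fixation," since these stains cannot show whether the cells work or would have lasted.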